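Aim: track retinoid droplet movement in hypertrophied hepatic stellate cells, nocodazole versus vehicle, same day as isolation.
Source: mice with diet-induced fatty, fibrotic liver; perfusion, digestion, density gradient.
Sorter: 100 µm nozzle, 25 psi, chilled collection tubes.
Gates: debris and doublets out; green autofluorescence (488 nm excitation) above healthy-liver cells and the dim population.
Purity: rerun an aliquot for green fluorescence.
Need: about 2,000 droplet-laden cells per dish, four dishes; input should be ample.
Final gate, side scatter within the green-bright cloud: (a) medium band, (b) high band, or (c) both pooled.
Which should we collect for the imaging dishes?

The dishes need only about 8,000 cells in total, and input is ample, so pooling for yield buys little. What matters is that the collected cells are intact, attach within hours and still move their droplets along microtubules. Chilling can depolymerise microtubules, but that reverses on rewarming during attachment and affects both arms. Debris and doublet gates remove much of the obvious contamination, though they describe events only before they leave the nozzle.

High side scatter is the usual guide to stellate cells because droplets distinguish them from other cells in healthy liver. That rule, like a 100 µm nozzle at 25 psi, works for fairly compact cells that tolerate sorting. These cells are already selected for unusual brightness and are swollen with lipid. Within that cloud, the highest scatter probably marks the largest, most heavily loaded cells, which are most at risk from shear and impact, together with any remaining aggregates. The band that looks best on the plot could thus deliver ruptured cells and free droplets. Rerunning for green fluorescence would not reliably reveal this, since damaged cells and released material can stay bright. Same-day imaging leaves little time for recovery.

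Medium scatter within this cloud should still include droplet-laden cells, with better odds of survival, at the cost of underrepresenting the most extreme hypertrophy. Pooling would add the fragile fraction back and make the dishes less uniform. Identity is a risk in either band, however. Retinoids are best excited by ultraviolet or violet light, whereas green emission under 488 nm excitation can also come from lipid-laden macrophages in fatty liver.

Collect (a), the medium band. On the first sort, put a small sample of each band under the microscope with a viability dye, looking for intact, enlarged cells whose droplets show rapidly fading fluorescence under ultraviolet excitation. If the medium band supplies them, plate it. Switch to the high band if only that one does, and if neither does, regate on violet-excited fluorescence with a wider nozzle and lower pressure before filling the dishes.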